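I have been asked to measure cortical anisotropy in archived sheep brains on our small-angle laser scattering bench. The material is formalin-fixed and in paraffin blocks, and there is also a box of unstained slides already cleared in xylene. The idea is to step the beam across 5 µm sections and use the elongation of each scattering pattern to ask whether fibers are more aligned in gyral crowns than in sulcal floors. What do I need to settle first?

I need to settle when the wax comes off. With computational scattered light imaging, at least some thin human brain sections show gray matter orientations in paraffin and only white matter orientations after xylene. I have another species and another instrument, so that is a reason to test mine. If I simply used the cleared slides, I couldn't tell whether a round pattern meant unaligned fibers or a lost signal.

First, I'll cut fresh sections and leave them in wax. I expect them to be brighter, so I'll start with a short exposure and raise it without saturating the pattern.

Second, I'll record a patch of wax with no tissue, to see what directionality the wax and knife contribute.

Third, I'll scan cortex and underlying white matter. At each spot I'll plot intensity around the beam center and look for two opposite lobes, with the fibers at right angles to them. Nearby spots should agree, and the directions shouldn't follow scratches.

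Fourth, I'll dewax one scanned spare, reset the exposure and repeat. I must judge it on the cortex, since white matter could look fine either way.

Fifth, there is the box. Water or a longer exposure might reveal a weak signal, although neither is a demonstrated fix. I'll take one spare through graded ethanol to water, expose just short of saturation and apply the same checks, ideally beside an adjacent waxed section. If it passes, I can scan the box that way as a separate set. If it fails, I'll recut those blocks.

H&E or Luxol fast blue recovers some gray matter orientations in human sections, perhaps only a portion, so a stained rescan is worth trying here afterward.

Crowns and floors must be compared at one preparation stage. I'll request new sections today, marked "leave in paraffin."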